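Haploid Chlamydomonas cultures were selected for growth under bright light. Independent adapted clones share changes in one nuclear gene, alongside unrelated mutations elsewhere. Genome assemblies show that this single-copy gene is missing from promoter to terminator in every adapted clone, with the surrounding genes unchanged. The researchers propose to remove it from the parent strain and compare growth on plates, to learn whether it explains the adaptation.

A gene that is wholly absent can make no product. Had selection yielded start losses, stops or frameshifts, the surviving sequence might still function, a deletion might act oppositely, and the exact alleles would need rebuilding. These clones retain none of the gene, so removing it from the parent recreates what evolved while excluding the other mutations. The proposed knockout is therefore the right test. Spot tenfold dilutions of parent, knockout and adapted clones under the selecting light and ordinary light. If the knockout matches the adapted clones, the loss is sufficient.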